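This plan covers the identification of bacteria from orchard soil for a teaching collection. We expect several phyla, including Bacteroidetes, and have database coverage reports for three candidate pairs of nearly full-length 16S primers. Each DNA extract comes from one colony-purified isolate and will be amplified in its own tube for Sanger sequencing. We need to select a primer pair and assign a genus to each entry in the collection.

The natural first step is to take the pair with the broadest predicted coverage of the expected phyla, and we will do that. Such predictions can mislead when many taxa share a reaction and their read shares are treated as abundances. There, a poorly matched group can end up overrepresented by amplifying better than its neighbours, so the direction of bias needs checking by group-specific qPCR. Here each tube holds one organism, and the result is an identity. There are no competing taxa and no shares to distort, so that check would add nothing.

We will confirm that the reports use a current database and favour the broadest pair with few mismatches near the 3′ ends. Each PCR batch will include a positive control and a no-template control. Products showing one band of the expected size will be cleaned and sequenced in both directions. We will trim and assemble the traces, then compare them with type-strain references to assign genera. Any isolate that fails to amplify will have its DNA checked and be retried with the second-ranked pair.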